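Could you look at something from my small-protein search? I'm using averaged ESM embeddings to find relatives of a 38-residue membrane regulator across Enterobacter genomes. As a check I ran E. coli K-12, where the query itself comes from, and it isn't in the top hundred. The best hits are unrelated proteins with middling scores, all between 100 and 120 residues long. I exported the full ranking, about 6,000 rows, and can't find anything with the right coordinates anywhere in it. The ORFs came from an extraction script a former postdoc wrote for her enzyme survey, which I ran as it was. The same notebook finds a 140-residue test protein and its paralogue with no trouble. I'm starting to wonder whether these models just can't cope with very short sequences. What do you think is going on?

Your 38-residue protein is almost certainly being discarded before the model sees it, most likely by a minimum length of 100 codons (300 nucleotides) in the extraction script. That would be a sensible cutoff for an enzyme survey, and it explains the missing coordinates, the working 140-residue control, and the best hits sitting just above 100 residues, as the shortest things available. Also, 6,000 rows is far too few for a six-frame search of K-12 that includes short ORFs. A sequence compared with itself should score essentially 1 however poorly the model understands it, so this run says nothing yet about ESM.

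To confirm, find the shortest sequence in the extracted FASTA and search the file for your query's sequence.

- If nothing is shorter than about 100 residues, lower the cutoff to 20 codons or so, checking whether the script counts residues or nucleotides. Regenerate any cached embeddings.
- If it is still missing after that, check that the script reads both strands, accepts GTG and TTG starts, and keeps overlapping ORFs. Taking only the longest ORF per stop can also bury your protein in an extended version. Swapping in orfipy or EMBOSS getorf may be quicker than repairing it.
- If it is in the FASTA but not the ranking, look for a second length filter in the notebook.

Rerun K-12 and expect the query at rank one before returning to Enterobacter, where the ORFs will need extracting again too. You'll have many times more candidates, so start with those of about 25 to 70 residues and a predicted transmembrane helix.

Averaged embeddings can confuse unrelated small hydrophobic proteins, so check hits for a ribosome binding site and the same neighbouring genes as in E. coli. With genera this close, I'd also run tblastn with low-complexity filtering off and an E-value of 10. If both searches fail, find the flanking genes and translate the region between them.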